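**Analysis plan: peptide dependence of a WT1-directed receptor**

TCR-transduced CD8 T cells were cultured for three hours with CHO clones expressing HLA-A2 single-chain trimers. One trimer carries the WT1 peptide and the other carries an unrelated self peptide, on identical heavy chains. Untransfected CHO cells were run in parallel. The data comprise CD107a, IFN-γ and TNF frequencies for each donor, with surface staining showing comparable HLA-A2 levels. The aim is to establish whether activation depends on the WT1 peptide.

The unrelated-peptide trimer will serve as the negative control. A silencing mutation becomes necessary when a control must retain the cognate peptide. In that case V152E, once validated, would be preferred to K66A, which may remain stimulatory and may depress expression despite peptide tethering. Our control replaces the peptide and leaves the heavy chain unchanged, so that choice does not arise. For each donor and marker, we will subtract untransfected background and calculate the WT1-minus-control difference. We will report the mean paired differences with 95% confidence intervals.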